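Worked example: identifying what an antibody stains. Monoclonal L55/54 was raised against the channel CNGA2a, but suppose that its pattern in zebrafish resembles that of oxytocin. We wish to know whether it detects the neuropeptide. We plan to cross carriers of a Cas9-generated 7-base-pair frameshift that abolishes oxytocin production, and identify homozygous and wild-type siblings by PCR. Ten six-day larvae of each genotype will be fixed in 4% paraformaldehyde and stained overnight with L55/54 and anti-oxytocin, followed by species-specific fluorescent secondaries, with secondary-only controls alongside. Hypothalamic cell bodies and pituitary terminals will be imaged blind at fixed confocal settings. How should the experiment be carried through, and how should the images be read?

The logic I am relying on is that staining should disappear when its target is removed. My first worry is that the mutation might remove the neurons or their axons as well, so that any antibody would lose its signal. That would require nearly all the cell bodies and terminals to be absent by six days. A small frameshift in a secreted product leaves the machinery that specifies these neurons intact, and oxytocin neurons generally develop without their peptide. I consider wholesale loss unlikely. An oxytocin-neuron reporter would confirm their presence if one is available.

I also need to be careful about what the frameshift removes. Oxytocin is made in one precursor with neurophysin, so both are likely to be lost. That does not spoil the test of whether staining depends on the oxytocin gene product, but naming the nine-residue peptide as the exact epitope would take peptide competition or a binding test.

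I would cross the carriers, fix the larvae at six days, and genotype a tail piece from each with an assay that resolves seven base pairs. I would stain ten homozygotes and ten wild-type siblings together, set unsaturated imaging conditions on wild types, and collect the channels sequentially to avoid bleed-through. Then I would measure background-subtracted intensity per larva in anatomically defined hypothalamic and pituitary regions, so that finding the region does not depend on seeing a signal.

Wild types should show overlapping staining, and mutants should lose anti-oxytocin staining. If L55/54 also falls to background at both sites, which is what the matching pattern leads me to expect, I would conclude that it detects oxytocin or its precursor products in this tissue. If it persists unchanged while oxytocin disappears, it recognises something else, though not necessarily CNGA2a. A partial loss would suggest an oxytocin-dependent signal plus a second target.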